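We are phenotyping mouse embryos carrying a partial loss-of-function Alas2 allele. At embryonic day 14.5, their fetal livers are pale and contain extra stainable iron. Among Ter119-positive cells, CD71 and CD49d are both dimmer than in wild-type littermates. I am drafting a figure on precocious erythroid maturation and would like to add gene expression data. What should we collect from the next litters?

Collect cytospins first. Heme shortage with iron loading can dim both markers despite poorer maturation, so their agreement cannot establish precocity. This is known from limited human cell work and needs checking in mice.

Stage May-Grünwald-Giemsa slides blind, by cell size and nuclear condensation, and let that set your conclusion. Then culture mutant cells with and without 1 mM 5-aminolevulinic acid and restage. Restored heme and more late forms would support a heme-dependent lag. If mutants lag, compare expression against earlier wild-type samples that look no more mature, instead of sorting on these markers.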